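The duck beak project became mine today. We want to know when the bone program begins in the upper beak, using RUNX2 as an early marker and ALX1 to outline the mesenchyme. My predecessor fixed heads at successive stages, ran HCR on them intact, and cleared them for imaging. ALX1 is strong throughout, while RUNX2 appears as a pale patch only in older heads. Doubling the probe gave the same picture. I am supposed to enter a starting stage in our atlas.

A pale patch inside a thick beak may mark only the point where expression grew strong enough to see. In mouse facial mesenchyme, fixed whole mounts can overlook the first weak expression of a gene, even with extra probe. The doubled concentration therefore gives me no reassurance. I do not know whether duck behaves the same way, and poor probe access is only a suspected cause, so I should test this directly.

The atlas entry will come from HCR on cryosections of heads frozen without fixation. I will section right through the beak at 16 µm so that I cannot skip a small domain, fix on the slide, dehydrate through ethanol, and hybridize both probe sets at 4–16 nM, initially without protease.

The young stages scored as lacking RUNX2 come first. For each, I want several embryos and adjacent slides without probe, all imaged identically. I will step earlier until signal disappears. If my youngest beak is still positive, I will enter "at or before this stage, on fresh-frozen sections." The cleared heads can still illustrate the later anatomy.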